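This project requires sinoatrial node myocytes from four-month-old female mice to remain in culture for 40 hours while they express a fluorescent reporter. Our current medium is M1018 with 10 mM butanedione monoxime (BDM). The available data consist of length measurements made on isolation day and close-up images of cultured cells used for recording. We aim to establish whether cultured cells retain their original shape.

**Expectation.** We anticipate that length and spindle fraction will both decline in BDM, as they do without a contraction inhibitor. Our close-ups cannot address this, because a deteriorating culture still contains a few fresh-looking cells. Findings differ among laboratories and the supporting evidence is limited, so we will verify the decline and measure its size locally.

**Conditions.** Every isolation will be divided four ways. Our intended working supplement, 20 µM (S)-nitro-blebbistatin, should maintain both outcomes. Ordinary blebbistatin at 6.5 µM should maintain length with a modest loss of spindles. The remaining portions will receive 10 mM BDM or no inhibitor.

**Culture.** Cells will attach to laminin for four hours at 37°C with their assigned supplement and 10% serum. They will then receive serum-free medium with the same supplement and the vector.

**Sampling.** Wide fields will be imaged at randomly generated stage positions at 0 and 40 hours. Cell totals per field will be logged to reveal detachment.

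**Outcomes.** Spindle percentage will equal 100 × elongated cells / all cells, with rounded cells in the denominator. Length will be traced along the midline of every cell, and the report will state that rounded cells were included. Both outcomes will appear together, since spindles can become scarce while retaining normal lengths.

**Sample size and analysis.** A pilot of about three isolations will provide estimates of change and variability. We will use these to size the main experiment to detect a decrease in BDM. Conditions will be compared within isolations, and plot axes will begin at zero.

**Function.** Following washout, we will compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with those of fresh cells.

**Limits.** Similar values will not be presented as proof of strict equivalence, and conclusions will extend only to 40 hours.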